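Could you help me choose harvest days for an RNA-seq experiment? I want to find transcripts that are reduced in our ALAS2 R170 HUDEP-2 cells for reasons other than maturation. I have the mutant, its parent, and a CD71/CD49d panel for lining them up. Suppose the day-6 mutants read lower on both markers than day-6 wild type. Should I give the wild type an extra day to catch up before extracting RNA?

Your mutation disturbs heme synthesis, so those markers alone cannot tell you which culture is ahead. These mutants have lower CD71 and CD49d than wild type, yet proportionally fewer mature cells on slides. Older wild type could widen the morphological gap.

Count stages on May-Grünwald-Giemsa slides alongside flow, and report both. A workable extra control, although stages remain mixed, is wild type harvested early enough to look no more mature than the mutant, perhaps day 4.5. Confirm that on slides, then prioritize transcripts lower in mutants than in both early and same-day wild type.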